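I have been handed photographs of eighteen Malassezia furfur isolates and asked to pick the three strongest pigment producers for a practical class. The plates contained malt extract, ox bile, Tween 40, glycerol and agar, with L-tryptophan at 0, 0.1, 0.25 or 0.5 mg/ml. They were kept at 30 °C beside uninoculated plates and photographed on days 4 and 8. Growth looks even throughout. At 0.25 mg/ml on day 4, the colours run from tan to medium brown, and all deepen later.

Could the medium be hiding a good producer? That worry applies to plain Tween 80 agar, where a capable strain can stay pale at these doses because browning depends on carbon and sulfur supply as well as nitrogen. But these ingredients amount to peptone-free mDixon, which supplies separate carbon and is the base I would have chosen anyway. I can read the photographs as they stand. I will score colonies and surrounding agar against each isolate's zero-tryptophan plate, allow for the blank's colour, and take the darkest three at 0.25 mg/ml on day 4.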